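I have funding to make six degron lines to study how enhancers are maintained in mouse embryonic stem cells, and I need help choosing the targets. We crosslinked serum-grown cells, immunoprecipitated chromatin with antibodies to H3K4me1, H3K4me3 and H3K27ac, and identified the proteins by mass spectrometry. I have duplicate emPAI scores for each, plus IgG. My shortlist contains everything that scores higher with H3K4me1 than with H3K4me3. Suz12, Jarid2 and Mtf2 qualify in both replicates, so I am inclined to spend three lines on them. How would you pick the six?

Hold back those three lines. All three proteins belong to PRC2, which binds bivalent promoters in these cells. A pulldown reports the marks on all the chromatin a protein occupies, and Polycomb spreads through broad regions around repressed promoters where H3K4me3 and H3K4me1 are similarly low. You should therefore expect near ties, with PRC2 tipping toward a false enhancer call. Replicates and partner subunits sample the same chromatin, so their agreement offers no protection.

Rebuild the shortlist this way.

1. Average the duplicate emPAI scores, and keep proteins at least fivefold above IgG.
2. Call each protein provisionally from its higher score, with H3K4me3 meaning promoter and H3K4me1 meaning enhancer. Write the H3K4me3/H3K4me1 ratio beside the call.
3. Flag every PRC1 and PRC2 subunit as unreliable by identity, including PRC1 subunits that land on the promoter side. Read their enhancer calls as possible binding around repressed promoters. This step matters most for your budget.
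4. Label other near ties ambiguous. They need not bind both kinds of element.
5. For proteins with emPAI of about 0.1 or more, roughly rank the activity of their bound regions as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value with a near tie fits repressed promoters without proving it.
6. Where ChIP-seq exists, correlate the protein's binned signal with each mark, and inspect both marks over the whole bound region and several kilobases of flank. Set your near-tie cutoff from the margins of the wrong calls. Report promoter and enhancer accuracy separately, with and without Polycomb.
7. Choose six unflagged proteins that clearly favor H3K4me1, preferring high activity scores if active enhancers are your interest. Remember that real enhancer binders often occupy promoters too.

The evidence for this bias comes from one stem cell line and protocol and gives no universal cutoff, so finish step 6 before ordering reagents.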